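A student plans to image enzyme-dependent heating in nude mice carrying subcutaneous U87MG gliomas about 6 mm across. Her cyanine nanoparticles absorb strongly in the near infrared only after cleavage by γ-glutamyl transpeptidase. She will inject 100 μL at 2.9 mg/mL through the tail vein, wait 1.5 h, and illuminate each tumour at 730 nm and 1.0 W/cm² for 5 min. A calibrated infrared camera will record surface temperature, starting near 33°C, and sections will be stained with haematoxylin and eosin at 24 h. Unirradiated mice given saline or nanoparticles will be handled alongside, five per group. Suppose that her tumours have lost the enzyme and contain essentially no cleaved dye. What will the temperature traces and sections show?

Photothermal heating depends on how much light is absorbed. These nanoparticles absorb strongly at 730 nm only after cleavage, so in a tumour lacking γ-glutamyl transpeptidase they will add little heat, however well they accumulate during the 1.5 h wait.

That leaves the tissue itself, and it is reasonable to ask whether the laser alone could damage it, especially as her comparison groups are unirradiated. Light at 730 nm falls in the window where haemoglobin and water both absorb weakly, and the usual albino nude mouse has essentially no skin melanin. Much of the light scatters back out or spreads through the surrounding tissue, while conduction and blood flow carry away the heat that is deposited. At 1.0 W/cm², a rough expectation is a rise of 3 to 7°C over five minutes.

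Killing tumour tissue in so short a time requires temperatures approaching 50°C, and even 43°C must be held for tens of minutes or longer. From a starting point of 33°C, the laser would need to produce a rise of around 15°C. The expected warming falls well short of that, even allowing for the interior being slightly warmer than the surface seen by the camera. Absorption by the tissue will therefore be visible on the trace, but it should not produce a lesion that could be credited to the nanoparticles.

The irradiated tumours should warm gently over the first couple of minutes, level off at roughly 36 to 40°C, and cool towards baseline when the laser is switched off. The unirradiated saline and nanoparticle groups should stay near 33°C. At 24 h, sections from all three groups should look alike, with densely packed viable tumour cells, intact nuclei and no coagulative necrosis beyond any small spontaneous patches also found in controls. She will see mild background warming and no photothermal destruction of the tumour.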